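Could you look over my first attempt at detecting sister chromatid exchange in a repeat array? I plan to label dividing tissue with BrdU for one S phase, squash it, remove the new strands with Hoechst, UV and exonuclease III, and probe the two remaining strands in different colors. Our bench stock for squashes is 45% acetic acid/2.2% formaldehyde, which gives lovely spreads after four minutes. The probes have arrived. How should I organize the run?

Start by replacing that bench stock. Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water to make 13% acetic acid/4% formaldehyde, and fix for 4–5 minutes.

Your readout requires DNA to become single-stranded only where the BrdU strand was removed. Even four minutes in 45% acid can defeat that requirement, probably by creating breaks from which the enzyme attacks either strand. The spreads may look lovely while stray signal fakes or masks exchanges.

After squashing, freeze, remove the coverslip and dehydrate. Rehydrate, treat with RNase A, postfix, dehydrate and dry. Stain with 0.5 µg/mL Hoechst 33258 for 15 minutes, deliver 5,400 J/m² at 365 nm, and digest with 3 U/µL exonuclease III for 15 minutes at 37°C. Wash, give ten minutes in room-temperature 50% formamide/2× SSC, and dehydrate cold. Denature only the probes, chill them, and hybridize for 16 hours at 37°C.

Process BrdU-free tissue in parallel, and score only if it stays dark. The 13% figure is not a proven optimum, so go lower if that tissue gives signal.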